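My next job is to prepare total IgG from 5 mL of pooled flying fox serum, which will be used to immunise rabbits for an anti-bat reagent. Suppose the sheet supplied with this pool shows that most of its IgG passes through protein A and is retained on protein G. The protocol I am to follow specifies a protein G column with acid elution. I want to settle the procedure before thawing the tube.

Serum results can mislead when they are borrowed for a recombinant antibody. Black flying fox IgG1 made in CHO cells, for instance, purifies on protein A despite the preference that serum from its family can show for G.

Here I am purifying the very pool that the sheet describes, so its result applies directly, and protein A would lose most of my IgG. I will load diluted, clarified serum onto protein G below capacity, wash, elute with 100 mM glycine, pH 2.7, and neutralise promptly. The protocol stands.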